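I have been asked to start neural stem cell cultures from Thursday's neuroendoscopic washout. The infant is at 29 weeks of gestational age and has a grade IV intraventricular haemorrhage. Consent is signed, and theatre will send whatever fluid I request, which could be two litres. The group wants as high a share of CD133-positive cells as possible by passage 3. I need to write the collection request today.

Above all, I must request the first syringe of bloody cerebrospinal fluid, drawn with minimal suction before any Ringer's solution enters. I will have it capped and labelled, then spin and plate it alone. Those two litres are tempting, but lavage tends to give cultures with less than half the CD133-positive share, even after three passages. Pooling would probably cost me purity, so any backup lavage gets its own flask. The evidence is thin, and I can check it by staining both of this infant's cultures at passage 3.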